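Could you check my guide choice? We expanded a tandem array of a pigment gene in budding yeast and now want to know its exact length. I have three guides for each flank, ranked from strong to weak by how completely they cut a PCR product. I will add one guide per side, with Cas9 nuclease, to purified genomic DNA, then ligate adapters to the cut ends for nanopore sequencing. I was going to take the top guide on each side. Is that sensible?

Reads spanning the array arise when Cas9 cuts its flanks and adapters attach to the new ends, so more complete cutting gives more useful molecules. Unequal guide strengths matter when you nick both flanks in dividing cells to add repeats, where two strong nicks can hinder expansion. Your reaction contains purified DNA, with no replication or repair to disturb. Go ahead with the top guide on each side. Handle the DNA gently to keep it long, and count repeats in reads that contain both unique flanks.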